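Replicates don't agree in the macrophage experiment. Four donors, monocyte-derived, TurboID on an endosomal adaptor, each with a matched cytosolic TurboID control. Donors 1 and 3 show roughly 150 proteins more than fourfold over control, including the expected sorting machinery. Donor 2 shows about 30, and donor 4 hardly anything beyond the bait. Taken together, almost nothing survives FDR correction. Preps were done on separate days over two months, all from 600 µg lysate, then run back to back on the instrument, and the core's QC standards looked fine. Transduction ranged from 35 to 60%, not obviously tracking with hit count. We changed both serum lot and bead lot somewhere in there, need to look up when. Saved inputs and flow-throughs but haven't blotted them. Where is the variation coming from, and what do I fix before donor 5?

Prep-to-prep variation in labeling or capture is my first suspect, and your saved samples can separate the two. Blot equal fractions of input and flow-through for bait and control with streptavidin and anti-tag, and look up the lot dates.

Weak input smears in donors 2 and 4 mean poor labeling. If the tag is also weak, fix expression, since percent transduced says little about bait per cell. If it is normal, suspect the biotin pulse or a serum effect on differentiation.

Good inputs with smears left in the flow-through mean poor capture, from the bead lot or leftover free biotin. Wash cells five times in cold PBS, desalt the lysate if needed, and titrate the beads.

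If both look fine, check the MS data for unusually strong controls or high background, which compress enrichment. Also see whether the 150 hits trend upward in donors 2 and 4. If so, you have the same biology with weaker signal. Reanalyze with a donor-paired limma model, excluding donors only for a demonstrated technical failure.

Before donor 5, reserve one serum lot and one bead lot, fix the differentiation day and pulse, and require a good input blot. Freeze lysates and do the pulldowns together, including any left from donors 2 and 4.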